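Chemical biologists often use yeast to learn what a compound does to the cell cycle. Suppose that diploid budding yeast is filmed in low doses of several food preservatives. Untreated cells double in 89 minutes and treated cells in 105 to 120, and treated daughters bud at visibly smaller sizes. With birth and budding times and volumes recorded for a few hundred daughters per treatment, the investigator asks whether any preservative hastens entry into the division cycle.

Budding size cannot settle this question, because it depends on both growth and timing: ln(V_bud/V_birth) = μT, where μ is specific growth rate and T is time in G1. For a given birth size, T stays nearly constant as growth slows. Anything that lowers μ therefore yields smaller budding cells, imitating the release of a G1/S brake or concealing a true delay.

The quantity to compare is T itself. Using daughters born at least 100 minutes before the last frame, form ten equal-width bins where the central 80% of treated and untreated birth sizes overlap. Average the treated-minus-untreated differences in median T. Combine binwise rank-sum tests by Fisher's method, and require an effect larger than untreated replicates produce. Only a negative score supports earlier entry, and it should be accompanied by reduced volume gain.

The constancy of T is an empirical rule for budding yeast daughters whose carbon source sets doubling times of roughly 86–124 minutes. Extending it to chemicals is an assumption. At a minimum, verify that untreated cells slowed equally by other carbon sources share one curve of duration against birth size.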